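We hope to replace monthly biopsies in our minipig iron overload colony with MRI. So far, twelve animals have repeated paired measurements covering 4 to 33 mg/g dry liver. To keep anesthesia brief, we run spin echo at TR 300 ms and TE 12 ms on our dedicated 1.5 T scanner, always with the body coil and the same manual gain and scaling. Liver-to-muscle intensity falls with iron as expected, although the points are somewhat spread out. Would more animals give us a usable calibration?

Before adding animals, refit your existing data without the muscle denominator. Whenever muscle reads high or low, your ratio moves even though liver iron has not. Manual gain and fixed scaling leave few instrument differences for it to offset, so at TR 300 ms it may be creating much of that spread. Extra pigs would not remove scatter from that source.

First, retrieve each examination's average liver intensity, S, from a clean, uniform central region roughly a centimeter square.

Next, estimate ln(iron) = a + b × S in a mixed model, including a random term for pig and a residual variance that follows signal. Your working formula becomes iron = exp(a + b × S).

Then test it against the same model built on the ratio, withholding entire pigs and graphing percentage departures from biopsy. Go back to the ratio only if it does better. The size of the improvement is poorly established, so let this check decide.

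Finally, schedule phantom scans to catch drift, and recalibrate after any alteration to hardware, gain or scaling.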